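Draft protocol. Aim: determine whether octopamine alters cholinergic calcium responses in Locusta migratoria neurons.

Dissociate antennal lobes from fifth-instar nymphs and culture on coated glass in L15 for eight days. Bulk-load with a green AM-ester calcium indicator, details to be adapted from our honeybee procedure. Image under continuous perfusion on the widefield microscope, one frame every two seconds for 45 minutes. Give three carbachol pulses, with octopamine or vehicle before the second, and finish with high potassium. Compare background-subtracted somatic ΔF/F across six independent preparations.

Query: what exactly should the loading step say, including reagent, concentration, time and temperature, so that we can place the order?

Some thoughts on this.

The loading step has to leave enough dye in the cytosol to last through 45 minutes of perfusion, and I wouldn't assume a honeybee recipe does that in locust cells. Dissociation removes the sheath, so penetration should be a small problem. Serum esterases can be washed away beforehand, and bleaching should be modest at your frame rate if you shutter between exposures.

That leaves cleavage and retention. Insect cells can export indicators through organic anion transporters, and a poorly retained dye such as Fluo-4 could give dim cells and shrinking responses. Vehicle controls would reveal that decline but couldn't recover the signal. Probenecid might help, but it adds another active drug to a modulation experiment. Cal-520 is designed for better retention and uses the same green filters, so it seems the better purchase. I'm fairly confident of that choice, although the numbers below are starting conditions for your cells.

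Order Cal-520 AM, anhydrous DMSO and Pluronic F-127, and word the step as follows.

"Prepare a 5 mM Cal-520 AM stock in anhydrous DMSO and store single-use aliquots dry and dark at minus 20 °C. Rinse cultures twice with serum-free L15. Incubate in the same medium containing 5 µM Cal-520 AM and 0.02% Pluronic F-127 for 60 minutes at 25 °C in darkness. Wash three times with locust recording saline and leave for 30 minutes at 25 °C in darkness to complete de-esterification."

Before committing the six preparations, take one spare day-eight coverslip through the full vehicle sequence. If resting fluorescence stays clearly above background and both the third carbachol pulse and high potassium give clear responses, adopt the step as written.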